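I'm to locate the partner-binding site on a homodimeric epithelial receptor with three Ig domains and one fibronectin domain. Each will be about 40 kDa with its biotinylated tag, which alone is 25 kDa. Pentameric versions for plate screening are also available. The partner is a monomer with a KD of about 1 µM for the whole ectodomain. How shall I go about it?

Every construct takes a domain out of a molecule that normally comes in twos. A blank from such a piece is ambiguous, since either the site is elsewhere or the assay can no longer reveal it. Five clustered copies needn't recreate a natural pair, and washes may remove what does bind, although both explanations are conjecture.

If I let the plates choose what gets measured properly, I could lose the right domain and start building chimeras to explain its absence. Such a domain can be silent as bait and as prey while keeping near-intact affinity by surface plasmon resonance (SPR). The evidence is narrow, but four fragments are cheap to check.

All four go on a streptavidin SPR chip, then, whatever any plate says. With 150 response units of tag as reference, I need 150 × 40/25 = 240 units of each, plus equimolar intact ectodomain. I'll gel-filter the partner just before injecting 0.1 to 10 µM, then compare fitted KDs. Negatives get another run at higher density with a matched reference. I won't design any forced dimer until I've seen those curves.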